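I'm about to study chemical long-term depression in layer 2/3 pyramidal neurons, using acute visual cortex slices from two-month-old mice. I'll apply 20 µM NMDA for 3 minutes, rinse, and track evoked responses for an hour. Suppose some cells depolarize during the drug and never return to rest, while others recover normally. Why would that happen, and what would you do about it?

It does happen in CA1 neurons from young adult mouse slices, and dropping those cells can skew results toward resistant ones. The reason is unsettled. Receptors may remain active after the pulse, or the pulse itself may overload neurons weakened by cutting or patching.

For cortex, first establish whether NMDA is involved. Alternate your protocol with sham switches in current clamp, using about ten cells each, one per slice. Score any cell lost or over 10 mV above baseline after 20 minutes of rinsing. Frequent failures in both groups call for better slices or recordings. Reliable recovery in both lets you keep rinsing and counting.

An excess after NMDA fits either explanation. Respond by following the pulse at once with 5 minutes of 100 µM APV to block the receptors, with 1.3 mM Mg²⁺ and 1 mM ascorbate in the bath throughout. This preserves depression in CA1, though its survival benefit over rinsing is unmeasured. Add time-matched APV-only controls, tally all losses, and recheck recovery and depression. If failures continue, use a milder pulse that still depresses responses.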